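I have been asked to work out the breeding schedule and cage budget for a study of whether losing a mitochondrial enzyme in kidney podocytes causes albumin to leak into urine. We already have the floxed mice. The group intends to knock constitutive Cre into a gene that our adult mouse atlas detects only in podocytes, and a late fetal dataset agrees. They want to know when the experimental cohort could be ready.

First I must profile the driver gene in early embryos, because that decides whether this cohort is worth breeding. I will plot oocyte, zygote, 2-cell, 4-cell, 8-cell, morula, blastocyst, implantation and early post-implantation values without pooling them.

Both our datasets start too late, and a direct reporter examined in adults would share their blind spot. Deletion is inherited through cell divisions. Tnfrsf17 (BCMA), for instance, belongs to antibody-secreting cells in adults, yet flickers on around the 4- to 8-cell stage, and its constitutive Cre marks the entire mouse. If our locus acts similarly, I could lose the pups or blame podocytes for a systemic defect.

Early transcripts would be a warning rather than proof, but enough for me to cost an adult-induced CreERT2 design with uninduced controls and its own validation.

Either way, I will schedule one reporter litter before expansion, comparing kidney, blood and liver between carriers and Cre-negative reporter siblings. Since floxed alleles differ in sensitivity, I will also test our enzyme's allele for deletion outside the kidney. The cohort date stays provisional until then.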